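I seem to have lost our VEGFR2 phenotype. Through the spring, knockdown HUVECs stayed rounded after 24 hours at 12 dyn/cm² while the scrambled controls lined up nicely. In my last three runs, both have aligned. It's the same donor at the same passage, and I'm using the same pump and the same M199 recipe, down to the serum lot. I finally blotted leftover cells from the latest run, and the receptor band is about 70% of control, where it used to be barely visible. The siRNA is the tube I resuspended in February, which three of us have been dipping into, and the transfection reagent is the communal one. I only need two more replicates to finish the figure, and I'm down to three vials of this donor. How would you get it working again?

Your knockdown has failed, and 70% of normal receptor is plenty for alignment. I'd suspect the shared siRNA first, through nuclease contamination or repeated thawing, then the transfection reagent.

1. Order the same siRNA, resuspend at 20 µM in RNase-free buffer, and freeze single-use aliquots. Get your own fresh reagent too.
2. Using spare HUVECs from any donor, cross old and new siRNA with old and new reagent, include scrambled, and blot at 48 to 72 hours.
3. If all four fail, check confluence (about 60 to 80%), replace the Opti-MEM, and try 10 to 50 nM siRNA. Electroporation is the fallback.

Thaw your donor only once the band is barely visible again. For each replicate, confirm knockdown in a sister well, setting a cutoff such as 80% depletion beforehand.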